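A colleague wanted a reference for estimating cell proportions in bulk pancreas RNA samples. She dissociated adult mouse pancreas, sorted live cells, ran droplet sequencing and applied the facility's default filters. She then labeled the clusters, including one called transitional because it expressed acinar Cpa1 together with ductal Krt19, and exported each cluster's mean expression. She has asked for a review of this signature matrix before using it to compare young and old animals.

The transitional column needs testing before any proportions are fitted. Acinar and duct cells adjoin one another, and pairs that resist digestion can pass through a sorter. Estimated doublet rates in such tissue can approach a third, well beyond defaults based on loading. If this column is just a blend of two others, deconvolution will assign it acinar and ductal signal unpredictably, distorting all three estimates.

She should recluster each sample, calculate mean normalized acinar and ductal profiles, and average them. A correlation of at least 0.99 between that blend and the transitional cluster, exceeding either parent's, points to doublets. She should also look for UMI and gene counts above both parents, an absence of distinguishing genes, and enrichment of DoubletFinder calls (20% expected, pN = 0.25, pK from a sweep).

If all four agree, she should drop the cluster, report it as putative doublets, and screen the merged remainder at 10% before rebuilding the matrix. Singlet-level counts or distinctive genes, including proliferation genes, justify keeping it. This evidence is only computational, so tissue staining should decide whether individual cells carry both programs.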